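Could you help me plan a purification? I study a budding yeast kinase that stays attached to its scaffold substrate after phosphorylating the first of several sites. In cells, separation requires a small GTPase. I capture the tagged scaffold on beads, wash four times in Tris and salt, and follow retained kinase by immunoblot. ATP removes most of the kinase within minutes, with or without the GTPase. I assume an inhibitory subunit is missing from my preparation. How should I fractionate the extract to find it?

Before fractionating, try putting ADP back. A kinase stalled after phosphate transfer may hold ADP, and your GTPase may control its departure. Washing can empty the pocket without separating the proteins, so ATP enters freely and bypasses that control.

Move the washed beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Incubate half with 10 µM ADP and half without, extending the incubation until release by ATP alone stops falling. Do not wash in nucleotide-free buffer afterward.

Give portions of each half buffer, 100 µM ATP, activated GTPase, or ATP plus GTPase. Sample over 15 minutes at 16 °C, normalizing kinase to bead-bound scaffold and then to time zero. Free ADP competes with ATP, so titrate their ratio for your kinase and hold it constant across preloaded tubes.

If loading suppresses release by ATP and the GTPase restores it, you have recovered regulation without another subunit. This approach rests on bead assays with one other complex, so yours may differ. If loading changes nothing, pursue missing partners, membranes or phosphatases.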